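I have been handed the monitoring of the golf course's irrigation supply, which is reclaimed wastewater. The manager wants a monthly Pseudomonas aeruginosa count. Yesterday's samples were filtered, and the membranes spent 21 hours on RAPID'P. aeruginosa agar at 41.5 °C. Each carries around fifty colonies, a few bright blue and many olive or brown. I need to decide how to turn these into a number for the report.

A colony can grow on a membrane without being able to grow on the agar underneath. I will therefore streak each blue, green or brown colony directly onto the same medium, repeat the incubation, and count those that return in a target colour. In effluent, about a quarter drop out, yet almost all real P. aeruginosa survive, so this is cheap confirmation. Brown must be included, because most true colonies are brown-tinged and the purely blue or green ones are mostly other organisms. Evidence is limited, so I will check my first batch by MALDI-TOF.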